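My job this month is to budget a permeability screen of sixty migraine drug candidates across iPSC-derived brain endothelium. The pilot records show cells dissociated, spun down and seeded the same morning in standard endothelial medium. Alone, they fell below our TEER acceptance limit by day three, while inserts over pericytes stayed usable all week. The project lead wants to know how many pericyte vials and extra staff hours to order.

Before buying pericytes, I need to know whether they are just compensating for our plating. Fresh cells seeded without ROCK inhibitor can lose half their TEER and fade early, and pericytes can mask that.

I'll seed with and without 10 µM Y-27632, withdraw it at 24 hours, and then culture each set with and without pericytes. Lines may differ, so I'll track three differentiations for a week each. If inhibitor-plated monocultures match the cocultures throughout, tightness alone won't justify the order. If cocultures still do better, I'll budget for them.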